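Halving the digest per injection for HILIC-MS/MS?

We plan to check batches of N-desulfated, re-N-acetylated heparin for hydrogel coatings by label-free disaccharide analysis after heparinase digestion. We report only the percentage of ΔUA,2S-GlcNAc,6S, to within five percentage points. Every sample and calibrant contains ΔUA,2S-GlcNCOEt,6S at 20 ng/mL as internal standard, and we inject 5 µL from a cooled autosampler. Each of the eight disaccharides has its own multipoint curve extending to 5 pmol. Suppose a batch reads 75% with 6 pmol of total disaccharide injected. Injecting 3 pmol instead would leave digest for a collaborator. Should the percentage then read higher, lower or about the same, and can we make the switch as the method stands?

The digest is divided after the heparinases have acted, so any bias from incomplete cleavage is already fixed and is the same at either load. Removing a portion of a mixed solution does not alter its composition. The retained portion is then made up with internal standard at 20 ng/mL, as every sample is, and a 5 µL injection still delivers 100 pg of standard.

In the vial, these small, highly polar disaccharides have little tendency to adsorb, and a twofold dilution in the usual solvent creates no new solubility problem. Cooling limits degradation and evaporation during the wait. Neither step gives a reason for one component to be lost preferentially.

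At the column and source, the main disaccharide falls from 4.5 to 2.25 pmol. Both amounts are below the 5 pmol top of its curve, since that limit applies to each component separately. Response curvature, or suppression of the similar internal standard by the main peak, could distort raw area percentages. Here, however, each response is converted through its own multipoint curve with the same standard concentration, which largely accounts for those effects.

Finally, the other seven disaccharides together fall from 1.5 to 0.75 pmol. Any that disappeared below the quantification limit would shrink the denominator and raise the reported percentage. Moving from 75% to 80% would require losing about 0.19 pmol, a quarter of that entire remainder. Components large enough to contribute much of this should remain readily measurable by MS/MS, while losing a trace component of 10 fmol would move the result by only about a quarter of a point.

The batch should read about the same, close to 75%, and a shift approaching five points is very unlikely. Switch to 3 pmol in the usual 5 µL injection with the method as it stands, and give the spare digest to the collaborator.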